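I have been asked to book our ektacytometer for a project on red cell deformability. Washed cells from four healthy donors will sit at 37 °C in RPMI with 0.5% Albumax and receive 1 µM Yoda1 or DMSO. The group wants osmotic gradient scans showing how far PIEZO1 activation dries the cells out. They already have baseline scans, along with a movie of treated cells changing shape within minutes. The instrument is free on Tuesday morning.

My usual booking would cover a 30-minute treatment, plus an hour or two to allow for culture medium, and it would probably give me superimposed scans. The half-hour figure belongs to saline with 2 mM calcium. In RPMI/Albumax, this dose needs about 6 hours to remove a detectable amount of water, and I should expect little through hour 3. RPMI has only 0.42 mM calcium, which probably limits potassium exit through the Gardos channel. The movie is no help, because shape changes well before hydration does.

So I need Tuesday afternoon and Wednesday morning too.

1. I will dose at 08:00 and scan at 08:30, 11:00, 14:00 and 08:00 the next day, each time with the same donor's DMSO control.
2. I will give another aliquot 1 µM Yoda1 for 30 minutes in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4, alongside its own vehicle.
3. From each scan I will take Ohyper, the osmolality on the hypertonic side where elongation is half maximal, and subtract vehicle from treated. Dehydration makes this negative.
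4. If saline shifts early and medium does not, I will keep incubating. If neither shifts, I will check the stock and instrument.
5. I will confirm late shifts by measuring pellet water, (wet mass − dry mass)/dry mass, corrected for trapped medium. Potassium loss should also exceed sodium gain.

The evidence for this timing is thin, and my instrument might pick up a smaller change sooner. I will use the first donor as a pilot to gauge the late shift, then add times around the onset. If the group raises the dose or adds calcium, I will have to establish the schedule again.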